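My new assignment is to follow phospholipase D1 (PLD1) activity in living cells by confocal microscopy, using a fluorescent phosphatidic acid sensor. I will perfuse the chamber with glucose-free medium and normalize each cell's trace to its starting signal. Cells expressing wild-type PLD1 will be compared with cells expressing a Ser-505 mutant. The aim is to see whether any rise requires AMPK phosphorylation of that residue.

First I must make the mutant S505Q, because it keeps basal lipase activity while blocking AMPK phosphorylation and activation by glucose removal. My habit would be alanine, but S505A apparently kills basal activity. I can't call that well documented, yet a dead enzyme would give a flat trace regardless of how PLD1 is regulated, and normalizing would hide the defect.

I'll compare unstimulated lipase activity with wild type and empty vector at matched expression. Once S505Q matches wild type there, I'll take it to the microscope.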